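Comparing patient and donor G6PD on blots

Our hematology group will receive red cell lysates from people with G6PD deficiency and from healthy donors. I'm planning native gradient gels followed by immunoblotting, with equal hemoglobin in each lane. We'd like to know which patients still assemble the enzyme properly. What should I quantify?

The customary choice is the dimer-to-monomer ratio, but it assumes that more dimer means better enzyme. With purified recombinant human G6PD on partially native SDS gels, wild type is mostly monomer and some severe variants show increased slow dimer. Findings conflict across labs, and the readout hasn't been validated for hemolysates or your gel format, so take this as a reason to run controls.

Compare purified wild type with a known Class I variant first. Then compare donor lysate with lysate carrying a characterized severe variant on your own gradient gels. Do at least three repeats, expressing every resolved band as a fraction of that lane's G6PD signal, and measure activity in the same samples.

If the deficient control consistently has extra slow dimer and reduced monomer, use that profile to flag suspected defects. If not, turn to activity, heat stability and size exclusion. For your cohort, assay everyone, including patients whose lanes resemble the donors', and base the functional classification on those assays.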